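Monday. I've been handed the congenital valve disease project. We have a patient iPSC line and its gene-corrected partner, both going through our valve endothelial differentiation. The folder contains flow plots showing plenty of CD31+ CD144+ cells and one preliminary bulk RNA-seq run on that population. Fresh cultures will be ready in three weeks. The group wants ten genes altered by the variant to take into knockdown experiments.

My shortlist depends on comparing the same cell type between lines. CD31 and CD144 won't guarantee that, because valve differentiations also make vascular endothelium. Each bulk value is about (1 − f)E + fV, with f the vascular proportion and E and V the endocardial and vascular levels. Suppose f were 0.1 in one line and 0.3 in the other. A gene elevenfold higher in vascular cells would read 2E versus 4E, and I could waste months knocking it down. I'll treat the old run as provisional and sort the new cultures more finely.

I want LEPR+ CLDN5− cells, since LEPR covers endocardium including valve, and CLDN5 flags vascular cells. NPR3 is tempting, but it labels chamber endocardium and would throw away the very cells this disease affects.

First I'll order antibodies against extracellular epitopes and try them unfixed, with a vascular positive control. A CLDN5 antibody against the cytoplasmic tail would make everything look reassuringly negative.

Then I'll stain for viability, CD144, LEPR and CLDN5, dropping CD31 once I've seen that all CD144+ cells have it. I'll gate live singlets, then CD144, then plot LEPR against CLDN5 with fluorescence-minus-one boundaries. I'll save the CLDN5+ cells too and record f for every line and batch. If LEPR is smeary, I can take CD144+ CLDN5− cells and confirm LEPR enrichment afterwards.

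Before making libraries, I need qPCR showing CDH5 in both fractions, with more LEPR and far less CLDN5 in my target. ADGRG6, ART4 and TMEM108 should favor the target, and PDGFB, A2M and PREX2 the comparator. Failing that, I'll look for other surface markers in human fetal single-cell data, keeping valve, chamber and vascular clusters apart.

This sort rests on one line and protocol, without transcriptome-wide proof of purity, so both our lines get a pilot. I'll then rank genotype differences within the target fraction and report them as coming from fetal-like, endocardial-enriched cells, since chamber cells pass this gate too.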